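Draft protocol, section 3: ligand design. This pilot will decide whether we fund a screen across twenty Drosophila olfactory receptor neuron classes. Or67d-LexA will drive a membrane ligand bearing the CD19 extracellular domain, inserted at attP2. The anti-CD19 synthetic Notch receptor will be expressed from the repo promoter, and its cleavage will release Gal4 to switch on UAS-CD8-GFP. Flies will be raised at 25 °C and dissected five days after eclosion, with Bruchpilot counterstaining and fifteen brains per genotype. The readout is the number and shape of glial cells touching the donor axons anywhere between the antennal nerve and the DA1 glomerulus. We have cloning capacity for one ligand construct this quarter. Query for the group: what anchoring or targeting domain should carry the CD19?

The tempting choice is a presynaptic carrier such as synaptobrevin, since that is a familiar way to get a protein into axons. But a glial cell can only respond to CD19 on the patch of axon it touches. Wrapping glia in the nerve meet bare shafts, and glia around the lobe meet passing fibres well before any terminal. A synaptic carrier would concentrate ligand in DA1, much of it inside vesicles, and could leave those contacts unreported. Since I need the whole route, I want ligand spread along the surface.

Would an untargeted protein get that far? CD8 and CD4 fusions routinely fill fly olfactory axons to their terminals, so I see no need for a transport signal. Ligand will also reach cell bodies and dendrites, but those lie in the antenna, outside the scored region. Expression begins by late pupal life, so five adult days should allow delivery, cleavage and GFP accumulation.

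Next, the receptor has to be pulled open. That might argue for a Delta tail to drive endocytosis, but synthetic Notch responds to ordinary transmembrane ligands, and extra internalisation could deplete the shaft. A GPI anchor offers no clear gain and could transfer between membranes, blurring what counts as contact. Axons buried within a bundle may touch no glia, but that is anatomy the pilot should report, and no anchor would change it.

I would therefore build CD19, with a signal peptide, on a plain CD4 transmembrane anchor with no synaptic or endocytic targeting sequence. I am fairly confident in that choice, though less sure of signal strength on thin axons. I would add a cytoplasmic V5 tag to confirm that ligand reaches the whole route, and include siblings lacking Or67d-LexA, because ligand-independent cleavage could otherwise be counted as contact.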